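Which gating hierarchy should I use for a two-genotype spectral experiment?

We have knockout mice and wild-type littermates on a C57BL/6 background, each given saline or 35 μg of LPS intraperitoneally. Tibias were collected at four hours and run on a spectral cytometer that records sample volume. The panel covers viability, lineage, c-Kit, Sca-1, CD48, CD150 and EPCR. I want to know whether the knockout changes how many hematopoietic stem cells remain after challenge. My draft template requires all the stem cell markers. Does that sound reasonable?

Take EPCR (CD201) out of the definition. Hematopoietic stem cells (HSCs) lose much of their surface EPCR by four hours after LPS, although their number by conventional gating holds steady. Whether you add EPCR to Sca-1 or use it instead, you will miss cells that are still in the bone.

With your template, the apparent LPS-to-saline ratio equals the conventional ratio × (EPCR⁺ fraction after LPS ÷ EPCR⁺ fraction after saline). If that fraction halved, half the HSCs would seem to vanish. A knockout that merely altered EPCR regulation could then appear to alter survival. Spectral unmixing cannot correct a real drop in antigen.

Apply one template to all four groups:

1. Keep live singlets that are negative for lineage markers.
2. Take the c-Kit⁺ Sca-1⁺ population, then its CD48⁻ CD150⁺ cells. These are the HSCs you count.
3. Calculate HSCs per tibia as (HSC events ÷ volume acquired) × total stained sample volume ÷ fraction of the tibia's marrow stained.
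4. Split the HSCs using an EPCR fluorescence-minus-one control. Report the percentage positive, EPCR intensity and both subset counts alongside the total.
5. Read those numbers together. A flat total with a shift from positive to negative indicates changed phenotype. Keep the negatives, since EPCR⁻ HSCs from resting mice can produce multiple lineages, though they engraft less well.
6. Overlay Sca-1 and c-Kit across groups. If they move and the total changes, recount without requiring Sca-1 to look for progenitors entering the gate.

Support for a stable conventional count is narrow, covering this dose, time and strain, so step 6 matters especially for your knockout. A 24-hour group would show whether EPCR returns as expected. Pilot any later harvest or different stimulus, because Sca-1 induction may inflate those counts. Conclusions about functional HSC numbers would need transplantation.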